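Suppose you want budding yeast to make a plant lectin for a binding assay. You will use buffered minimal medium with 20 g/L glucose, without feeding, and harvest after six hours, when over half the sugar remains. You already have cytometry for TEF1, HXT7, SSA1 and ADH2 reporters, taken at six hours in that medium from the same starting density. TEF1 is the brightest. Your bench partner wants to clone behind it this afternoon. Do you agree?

A reporter reading tells you about a promoter under the conditions those cells have lived through. That is why people get into trouble when they measure ADH2 on ethanol and expect the same strength after a minimal glucose batch runs dry. For that kind of late harvest, you would need a time course through the diauxic shift.

Now look at our flask. At harvest, most of the glucose is still there. The cells never reach the shift, and your readings match the medium, inoculum and time you will use. So yes, go ahead with TEF1.

Do the ordinary arithmetic for your notebook. Take mean fluorescence and divide by the square root of forward scatter times side scatter, so that big cells get no unfair credit. Divide that by the same quantity for yeast without GFP, subtract one, and multiply by a hundred. You now have the percentage above autofluorescence. Then swap in your gene behind TEF1 and the next best promoter, and compare growth and protein yield at six hours.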